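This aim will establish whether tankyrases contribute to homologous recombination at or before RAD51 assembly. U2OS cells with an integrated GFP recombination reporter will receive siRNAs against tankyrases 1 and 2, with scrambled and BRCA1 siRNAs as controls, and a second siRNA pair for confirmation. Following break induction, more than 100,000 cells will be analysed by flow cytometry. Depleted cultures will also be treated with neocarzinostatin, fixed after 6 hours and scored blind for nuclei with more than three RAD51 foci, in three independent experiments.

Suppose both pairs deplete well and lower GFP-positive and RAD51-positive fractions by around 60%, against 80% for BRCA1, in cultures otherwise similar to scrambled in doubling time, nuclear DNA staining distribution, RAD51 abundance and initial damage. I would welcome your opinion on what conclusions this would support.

The reporter produces GFP only when an induced break is repaired by gene conversion, so it measures completed recombination. RAD51 foci mark an intermediate stage, after end resection and loading of RAD51 onto single-stranded DNA. A defect confined to later steps would lower GFP while leaving foci intact or persistent, whereas a defect at or before assembly would lower both.

Both readouts depend on cells being in S or G2, so a knockdown that held cells in G1 could imitate a repair defect. To explain a 60% reduction, however, the S/G2 fraction would have to fall by a similar proportion, for example from roughly half the culture to a fifth. That would be obvious in the DNA staining, and both that distribution and doubling time match the scrambled control. Cell cycle redistribution therefore cannot account for an effect of this size.

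Unchanged RAD51 abundance and initial damage also argue against a shortage of the protein or fewer breaks to respond to. Agreement between independent siRNA pairs makes off-target effects unlikely, and BRCA1 depletion confirms that both assays respond as they should.

The results would support the proposed conclusion that tankyrases promote homologous recombination in U2OS cells at or before RAD51 assembly. Their contribution would be substantial, with depletion giving a somewhat smaller defect than BRCA1 depletion. Which tankyrase is responsible, and whether it acts on resection or loading, are questions for subsequent work. The aim is sound as designed.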